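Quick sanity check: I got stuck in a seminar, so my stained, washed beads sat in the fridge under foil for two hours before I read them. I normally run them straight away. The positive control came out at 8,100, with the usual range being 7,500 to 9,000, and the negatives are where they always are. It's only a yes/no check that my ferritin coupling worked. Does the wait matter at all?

No, the wait doesn't matter here. Your positive control is comfortably within its usual range and the negatives haven't moved, so score the ferritin coupling as you normally would, with no need to repeat it. Two hours cold and dark is a routine hold for stained, washed beads. Next time you're delayed, do the same and give them a brief vortex before reading, since they settle.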